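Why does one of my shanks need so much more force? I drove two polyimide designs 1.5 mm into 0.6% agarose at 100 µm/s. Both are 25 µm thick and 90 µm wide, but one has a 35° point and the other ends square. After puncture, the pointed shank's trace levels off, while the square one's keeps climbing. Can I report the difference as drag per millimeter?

Not yet, because the tips may be breaking the gel differently. A thin point usually cuts a straight crack at almost constant force. A square end tends to make branched cones and compress the gel ahead, which can steepen the slope tens of times or more. Friction also makes force climb, so the trace alone cannot decide.

Most importantly, film fresh insertions with DiI at 2 mg/mL in ethanol. It enters cracks, a few seconds late, and leaves intact gel unstained. Compare tip depth with stage travel as well. They nearly match in a straight crack, whereas depth falls well short with cones.

Next, record force while pulling out. A substantial pull suggests friction or adhesion.

For each trial, divide the slope after puncture by the slope before it. Ratios below about 0.3 suggest straight cracks, but higher ones could mean cones or friction. Sort trials by the footage before averaging.

Results vary between labs, so confirm this pattern in your own gel before naming the cause.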